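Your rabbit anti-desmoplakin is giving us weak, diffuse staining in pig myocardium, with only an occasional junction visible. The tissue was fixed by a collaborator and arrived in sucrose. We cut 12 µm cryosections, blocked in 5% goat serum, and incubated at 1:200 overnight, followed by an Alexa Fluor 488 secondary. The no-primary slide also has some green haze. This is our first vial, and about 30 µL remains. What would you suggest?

I would try antigen retrieval first, since the likeliest cause is epitope masking from prolonged fixation. Ask your collaborator which fixative they used and for how long.

- To unmask the epitope, heat sections in 10 mM Tris, 1 mM EDTA, pH 9, at 95 °C for 15 to 20 minutes. Use charged slides, dried for an hour, to limit lifting. Permeabilize in 0.2% Triton X-100 for 15 minutes before blocking.
- The green haze is probably autofluorescence, which a section without either antibody will confirm. Switch to a far-red secondary, or apply 0.1% Sudan Black B in 70% ethanol for 10 minutes after staining if you stay with green. If that section is clean, dilute the secondary further.
- The primary may also be too dilute, so try 1:100 if retrieval gives clean but faint junctions.

Compare no retrieval, pH 9 and citrate pH 6 on adjacent sections at 1:200, each with a no-primary control. At 50 µL per section, this uses under 1 µL of antibody. Choose longitudinal fibers, where intercalated discs appear as bright transverse bands, because cross sections show few.

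If all remain weak, try fresh frozen heart fixed in cold acetone for 10 minutes. Should that fail too, send us the lot number and images so we can check the vial and pig reactivity.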